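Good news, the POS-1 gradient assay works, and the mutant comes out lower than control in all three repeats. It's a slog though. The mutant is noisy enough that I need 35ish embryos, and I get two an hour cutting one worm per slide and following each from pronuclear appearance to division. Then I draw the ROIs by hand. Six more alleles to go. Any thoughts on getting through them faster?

The biggest saving is to mount later and stop following each embryo. At pronuclear appearance they're still establishing polarity, and coverslip compression then can make a weakly polarizing mutant noisy even when controls are fine. Yours may not be sensitive, so compare a late-mounted batch's mean and spread with your existing data at the same stage. If it's tighter, you'll need fewer embryos.

Use your existing movies to find one recognizable stage where the difference is clear, such as nuclear envelope breakdown, and check that a single frame there gives the same result in all three repeats.

If it does, cut five to eight young adults per slide, mount immediately and stage in transmitted light. For every genotype, mark only zygotes between pronuclear migration and your chosen stage when the coverslip went on, and don't wait for younger ones. Cycle through the positions every 30 to 60 seconds. That could plausibly double or triple your rate. If you need the early kinetics, record full movies at several positions at once, trying spacers thicker than the embryo and validating against late-mounted embryos.

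For the ROIs, segment the embryo by thresholding in Fiji, or with Cellpose if the edges are dim, and extract the profile along the long axis automatically. You then only confirm the outline and posterior end. Validate it against your hand-drawn set.

I'd also screen all six alleles at about 15 embryos each, with shared same-day controls, to decide which get a full set first. That will reveal large effects, but don't call an allele normal on 15. Stagger plates of L4s the day before, so you always have young adults ready.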